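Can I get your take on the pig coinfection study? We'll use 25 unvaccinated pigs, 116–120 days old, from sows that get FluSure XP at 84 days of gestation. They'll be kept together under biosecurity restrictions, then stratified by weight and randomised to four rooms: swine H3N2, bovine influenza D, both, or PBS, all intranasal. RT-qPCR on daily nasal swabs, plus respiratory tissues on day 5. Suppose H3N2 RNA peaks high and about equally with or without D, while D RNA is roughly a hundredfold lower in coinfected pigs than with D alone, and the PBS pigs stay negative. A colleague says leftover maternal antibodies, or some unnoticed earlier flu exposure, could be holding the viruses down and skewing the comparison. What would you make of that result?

Your colleague's first suggestion can be checked against the clock. Maternal IgG in pigs has a half-life of roughly two to three weeks, so by 118 days about six to eight half-lives have passed, leaving around 0.4 to 2%. A starting titre of 640 would now be about 10 or less. FluSure XP also contains only influenza A strains, whose antibodies do not neutralise influenza D. Any remnant should therefore hold down H3N2, yet that is the virus peaking high in both groups.

Unnoticed exposure is harder to exclude, because negative PBS pigs show only that no virus was circulating in their room. Still, these animals were housed together and then randomised, so their histories should be similar across groups. To produce a hundredfold gap, about six or seven PCR cycles, immunity to D would have to be concentrated in the six or so coinfected pigs and largely absent from the D-only group. That is unlikely. Substantial immunity to H3N2 also fits poorly with its strong shedding. Testing pre-challenge sera against both viruses would document this cheaply.

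The timing offers a better explanation. Swine H3N2 is well adapted to pigs and typically reaches high levels within one to three days, inducing interferon and damaging epithelium along the way. Bovine D generally builds more slowly in pigs, so it meets an airway that is already defended, while H3N2 has largely peaked before D can affect it.

I would read the result as real, one-sided interference, with H3N2 suppressing D replication and D having little effect on H3N2. Pre-existing antibody is a poor explanation for it. Interferon is a plausible mechanism, although RNA measurements alone cannot separate it from competition for cells. I'd also limit the claim to the days sampled, since stopping at day 5 cannot distinguish lasting suppression from a delayed D peak.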